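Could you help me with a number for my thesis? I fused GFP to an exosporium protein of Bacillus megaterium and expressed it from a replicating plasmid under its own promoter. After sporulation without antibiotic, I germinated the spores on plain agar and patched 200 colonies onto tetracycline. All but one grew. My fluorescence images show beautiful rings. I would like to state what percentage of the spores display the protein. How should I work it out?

You need a microscope count, because your patches cannot supply that percentage. They show that viable spores carried the marker. To glow, a spore also needs its mother cell to make the fusion, which must then mature, assemble and stay attached. Plasmid strains can leave many spores dark even with retention above 99%, and fluorescence images alone hide those spores.

Choose about 300 spores in brightfield, then score their fluorescence against an untagged strain imaged identically. Report p = fluorescent spores / n, where n is the number scored, with standard error sqrt(p(1 − p)/n). Repeat with independent preparations.

That count describes your plasmid strain. For a claim about the protein itself, integrate one copy of the fusion at a neutral locus, such as the amylase gene, keeping the native promoter and ribosome binding site. Expect fainter rings, but on roughly nine spores in ten or more, and count again to confirm it.

The cause and size of the plasmid's dark fraction are not established, so no segregation calculation can replace these counts.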